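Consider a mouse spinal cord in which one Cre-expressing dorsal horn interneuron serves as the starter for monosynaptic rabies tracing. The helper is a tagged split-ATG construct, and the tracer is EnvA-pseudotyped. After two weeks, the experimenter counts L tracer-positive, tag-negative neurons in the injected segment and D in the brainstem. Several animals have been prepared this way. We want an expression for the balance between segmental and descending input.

Most people would write L/D. However, even split-ATG helpers leak TVA without Cre, letting tracer directly enter nearby tag-negative cells, which apparently cannot spread it far. Thus L = T + B, where T is transsynaptic labelling and B is background of potentially similar size, while D gains nothing.

Removing Cre removes T, so several no-Cre animals with identical injections and two-week survival measure B. Confirm that their brainstems are unlabelled. Rearranging gives the ratio (mean L − mean B)/mean D. Since B varies, also calculate (L − highest B)/D per animal, and keep only conclusions that hold both ways.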